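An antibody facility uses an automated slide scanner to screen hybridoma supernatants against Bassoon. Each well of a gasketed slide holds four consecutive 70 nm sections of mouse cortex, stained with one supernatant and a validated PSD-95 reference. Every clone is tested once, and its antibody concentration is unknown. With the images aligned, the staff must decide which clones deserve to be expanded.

A useful score must separate a clone's quality from its concentration. Suppose complete labeling would give N puncta in volume V, with a share q at synapses. A given supernatant reveals only a proportion r of them. If weaker staining loses synaptic and other puncta alike, the scanner sees rN puncta and rqN synapses.

Ranking by synapse density, rqN/V, therefore penalizes good clones in dilute supernatants, potentially severalfold. Dividing synapses by puncta gives rqN/rN = q, which removes the unknown.

To obtain these counts, transform each channel with Φ((intensity − mean)/SD), where Φ is the standard normal cumulative distribution and the statistics are that image's own. Multiply over 0.2 × 0.2 µm, require two consecutive sections, and combine channels within 0.6 µm. Apply one visually verified cutoff, starting from 0.9.

Rank clones by q and resolve ties by density. Because q conceals missed synapses, titrate the finalists and choose working dilutions that retain density.

Equal loss has only limited support, from validated antibodies. Poor clones or very concentrated supernatants may depart from it, so dilute and retest heavy stains before rejecting them.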